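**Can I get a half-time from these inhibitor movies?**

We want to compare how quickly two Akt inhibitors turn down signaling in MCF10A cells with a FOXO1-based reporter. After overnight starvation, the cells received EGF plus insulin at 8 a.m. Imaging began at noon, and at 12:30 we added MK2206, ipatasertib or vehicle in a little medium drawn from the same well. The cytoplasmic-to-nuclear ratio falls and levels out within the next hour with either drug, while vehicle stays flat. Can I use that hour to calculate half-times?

**Best answer:** The usual approach is to read the change straight after an addition as a change in Akt activity, and its flaw appears when that addition is growth factor given to starved cells. For about an hour after EGF plus insulin, this reporter also undergoes Akt-independent export, producing a temporary rise even under inhibition.

Your growth factors went in four and a half hours before the drugs, however, and you supplied no fresh medium. That early phase was long over, so go ahead and use the whole decline.

For each cell, call the median ratio before the drug R_start and the final settled level R_end. Calculate the remaining fraction as (R(t) − R_end) / (R_start − R_end). The half-time is the time from drug addition until this reaches 0.5, interpolating between frames if necessary. Summarize by well, compare across independent experiments, and show the unnormalized vehicle trace alongside the drug traces.

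Report these as reporter half-times at the concentrations you used, since they include drug entry, reporter dephosphorylation and nuclear import as well as Akt inhibition.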